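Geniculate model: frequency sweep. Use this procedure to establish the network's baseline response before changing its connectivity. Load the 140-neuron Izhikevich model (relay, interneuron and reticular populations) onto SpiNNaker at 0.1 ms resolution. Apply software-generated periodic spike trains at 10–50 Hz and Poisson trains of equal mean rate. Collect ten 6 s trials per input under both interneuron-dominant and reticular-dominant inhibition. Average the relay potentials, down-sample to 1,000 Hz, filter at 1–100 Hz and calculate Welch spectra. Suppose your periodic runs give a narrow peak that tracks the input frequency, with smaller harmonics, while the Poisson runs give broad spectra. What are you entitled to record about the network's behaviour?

Picture one relay cell. Every 20–100 ms it receives a kick, depolarises, meets inhibition and partly recovers. Its neighbours share that timing, so averaging preserves the rhythm, and the nonsinusoidal waveform supplies harmonics. Six seconds gives us 60–300 cycles, so start-up should contribute little. With Poisson input, the regular timing disappears and power spreads out.

Would a sensor watching real flicker give something different? It could add jitter, bursts and adaptation, and jitter of several milliseconds would weaken the faster responses. But our cell sees only spike times, and we want a reproducible baseline for changing connectivity. Defined software trains suit that purpose.

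We also down-sample before filtering, so without built-in anti-aliasing, components above 900 Hz could fold into our band. These should be weak beside the fundamental. They might alter small harmonics, but would hardly create a dominant peak tracking the sweep.

We can record that, under the inhibition settings tested, the model's mean relay potential follows periodic input at 10–50 Hz with smaller harmonics, while rate-matched Poisson input gives broadband activity. The narrow peak therefore depends on input timing. That is a valid driven baseline, without implying an intrinsic oscillator.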